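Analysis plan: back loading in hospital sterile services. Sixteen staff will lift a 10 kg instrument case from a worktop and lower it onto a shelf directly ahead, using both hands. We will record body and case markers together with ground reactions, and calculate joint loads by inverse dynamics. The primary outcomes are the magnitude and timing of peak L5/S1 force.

Peaks in the opening and closing quarters of handling will be extracted separately and labelled provisional. There, mass-based hand forces include weight that the furniture still bears, which tends to inflate peaks, by as much as about 25%, and move them towards pickup or placement.

We will flag trials whose maximum vertical pelvis residual (the artificial balancing force) exceeds 5% of maximum net external force, since whole-phase averages can conceal the error. Because published findings are inconsistent, we will check our estimates against trials with instrumented handles before reporting either outcome as final.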